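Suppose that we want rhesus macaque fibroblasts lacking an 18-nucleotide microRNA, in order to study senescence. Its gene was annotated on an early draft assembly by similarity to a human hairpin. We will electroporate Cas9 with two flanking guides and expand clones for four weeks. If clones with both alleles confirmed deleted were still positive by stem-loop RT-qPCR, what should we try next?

Consider how the gene got its address: a short sequence was placed on an unfinished map. A search can only return places that the map contains, so when the true source is missing, a coincidental match may get the credit. At 18 nucleotides, a primate-sized genome offers about 0.1 chance matches.

Draft assemblies represent tandem repeats poorly. If such repeats make this RNA, the residual signal is real, and dismissing it as background would lead us to study senescence in cells that were never depleted.

The annotated locus of a short microRNA need not be its only source. Human miR-1275 and miR-4466, assigned to chromosome 6, also match transcribed ribosomal DNA. Findings on mature RNA production differ among laboratories, and for this macaque RNA the explanation is only a suspicion.

Before ordering more guides, search the most complete macaque assembly and a full ribosomal repeat with the mature sequence, since the hairpin's flanks could belong to the wrong site. Realign raw reads with multimappers retained and ribosomal filters off, and assess each candidate using reads that extend past the shared sequence. Then quantify mature RNA in clones and parental cells, beside a synthetic RNA pool lacking the target. Signal reproducibly above that blank would support another source.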